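Dear Amara,

A chamber at 38.5 °C holds ordinary C57BL/6J mice at a steady artificial fever. It overheats C58/J mice, possibly because their restlessness adds warmth, though nobody has tested that. The setting looks like a property of the equipment, but it has one strain's physiology built in, and predicts that every newcomer will respond alike.

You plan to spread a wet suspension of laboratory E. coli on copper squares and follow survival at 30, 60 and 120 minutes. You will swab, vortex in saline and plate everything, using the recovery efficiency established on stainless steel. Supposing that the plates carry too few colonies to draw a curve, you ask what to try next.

Your efficiency also comes from one kind of subject, and assumes that others behave like it. Steel is your familiar strain, copper the newcomer, and tolerance of handling the hidden physiology. You will credit the swab with too much, and mistake sparse plates for a lack of survivors.

Try pressing hydrated Petrifilm straight onto the metal. On copper this typically yields 100–1,000 times more colonies than swabbing, although the methods nearly agree on steel. Injured cells probably recover on gel but die during rubbing and vortexing, so a different agar is unlikely to help. At each time, sample separate, equal areas of both metals by both methods, with identical incubation. Draw one curve per method, and mark empty plates as below detection.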